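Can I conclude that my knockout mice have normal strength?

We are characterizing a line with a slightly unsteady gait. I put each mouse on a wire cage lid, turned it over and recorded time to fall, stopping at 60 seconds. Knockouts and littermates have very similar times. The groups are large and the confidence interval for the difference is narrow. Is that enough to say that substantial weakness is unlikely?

No. Your interval describes time on the lid, which can be normal despite a large deficit. A weak mouse can stay still, hook its hind paws over the wires and wrap its tail, lasting as long as a littermate that climbs everywhere. More animals will not fix that.

Film the lid test and score movement time, hooking and tail wrapping. Then take away the extra holds:

1. Mount a metal rod, 3 mm thick and about 90 cm long, between posts roughly 60 cm above padding.
2. Let each mouse grasp it, and time three trials of up to 60 seconds.
3. Record whether it lifts its hind paws, travels and reaches a post. Reaching a post counts as success.
4. Compare each trial separately with Welch's test, or treat successes as censored if they are common.

Healthy mice usually inch along upside down, while impaired mice dangle. Support for this comes from one mutant line, so check that your controls manage after practice and that times agree with the videos. Rod failure can also reflect poor coordination.

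For now, report that hang time did not differ, that compensation or the cutoff could hide weakness, and that strength is unresolved.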